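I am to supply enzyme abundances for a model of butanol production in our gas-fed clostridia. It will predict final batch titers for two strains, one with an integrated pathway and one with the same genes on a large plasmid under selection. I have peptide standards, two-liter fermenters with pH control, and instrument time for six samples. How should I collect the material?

Six samples means triplicates at one time point, so the model will treat a single value as true of an entire batch. That is safe for a steady quantity. For one that drifts, the choice of moment becomes a hidden assumption, and two systems that start together may be entered as identical although they finish apart.

Habit would send me to exponential phase, where samples reproduce well. But if the plasmid strain then loses enzyme, I will have overstated its capacity, and the modelers may explain its missing butanol by adjusting some innocent parameter, such as gas uptake.

This can happen in these organisms. Plasmid and integrated pathways can start at similar levels and separate by stationary phase, with the plasmid's share falling despite the antibiotic. The reason hasn't been established, and the evidence is too slight to give me a correction factor. I need to measure the late state.

I'll first follow density, pH and products in a pilot to find each plateau. Then I'll take 15–50 mL from three cultures per strain as they enter stationary phase, with gas flowing and before density drops. I'll chill the samples, spin at 4,000 × g for 10 minutes at 4 °C, store them at −80 °C, and report the results explicitly as early stationary values.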